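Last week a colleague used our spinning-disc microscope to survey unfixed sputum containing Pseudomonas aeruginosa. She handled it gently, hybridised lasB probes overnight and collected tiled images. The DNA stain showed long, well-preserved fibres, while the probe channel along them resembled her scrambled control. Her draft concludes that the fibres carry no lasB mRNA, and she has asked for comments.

That conclusion is premature. RNA bound within undisturbed DNA fibres is largely unreachable by probes, so these images would look alike with or without lasB. She should split fresh sputum, incubate portions with RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL for 30 minutes at 37°C, rinse and then hybridise. Scrambled controls need the same exposure. She should use the mildest treatment showing distinct signal on continuous fibres, since heavy digestion dissolves sputum. Experience with sputum is limited, so she should check fibre survival against her untreated portion.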